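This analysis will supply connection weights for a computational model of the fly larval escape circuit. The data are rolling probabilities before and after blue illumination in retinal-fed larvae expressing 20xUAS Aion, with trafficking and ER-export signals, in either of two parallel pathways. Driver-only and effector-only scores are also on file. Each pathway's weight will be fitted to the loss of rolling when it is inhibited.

Before fitting, we will compare each pathway's unlit scores with both genetic controls. Strong expression of this construct can depress behavior before activation, biasing a weight downward despite a significant light effect. If a baseline is abnormal, we will exclude stray light, apply 595 nm closing light, and retest. Persistent deficits will require new data at 5xUAS, the preferred starting level for this construct, whereas KCR1 starts at its validated 20xUAS. Because support for 5xUAS comes from one neuron type, we will confirm normal baseline, inhibition, and recovery before estimating weights.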